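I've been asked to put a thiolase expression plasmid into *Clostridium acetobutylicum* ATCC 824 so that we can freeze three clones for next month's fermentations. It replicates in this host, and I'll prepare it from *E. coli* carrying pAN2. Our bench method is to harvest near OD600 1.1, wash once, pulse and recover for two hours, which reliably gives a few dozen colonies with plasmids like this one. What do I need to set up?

Anyone here would reach for the bench method first. Would it leave me short? It could if I needed lots of transformants. Then I'd harvest at OD600 0.2–0.25, wash twice, add 10% DMSO and recover for at least four hours. Together those give roughly 3,000 times the yield, though labs' results vary and I'd compare methods before switching. But I need three clones, and we dependably get dozens. Extra colonies would only go in the waste. I'll run the bench method as written, pick three colonies and freeze them.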